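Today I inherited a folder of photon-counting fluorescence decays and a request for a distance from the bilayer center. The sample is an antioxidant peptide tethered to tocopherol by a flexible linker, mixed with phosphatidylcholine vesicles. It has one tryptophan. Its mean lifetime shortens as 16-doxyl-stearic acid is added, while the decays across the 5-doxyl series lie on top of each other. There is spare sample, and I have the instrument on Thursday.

A shorter lifetime tells me that quencher and tryptophan meet, but not where. The 16-doxyl group can probably bend back to the surface, and that would mislead me with lifetimes just as with intensities. A residue in the core should normally feel 5-doxyl too. I won't supply a distance.

On Thursday I'll titrate acrylamide in buffer and with vesicles, exciting at 290 nm, and repeat with untagged peptide. Plotting unquenched over quenched lifetime against concentration gives τ₀/τ = 1 + Ksv[Q]. I'll compare these slopes only with other lifetime slopes. I also need emission spectra with and without lipid.

A collapse in Ksv together with a blue shift would convince me of burial. A largely preserved Ksv and emission around 350 nm would put the tryptophan at the surface, provided the peptide is bound. To establish that, I'll titrate it into di-8-ANEPPS vesicles and look for saturation of the 455/525 nm excitation ratio, read at 670 nm.

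Since the bending explanation is only inferred, I'll verify probe incorporation too. For now my entry reads, "Surface location is a working model, and depth was not determined."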